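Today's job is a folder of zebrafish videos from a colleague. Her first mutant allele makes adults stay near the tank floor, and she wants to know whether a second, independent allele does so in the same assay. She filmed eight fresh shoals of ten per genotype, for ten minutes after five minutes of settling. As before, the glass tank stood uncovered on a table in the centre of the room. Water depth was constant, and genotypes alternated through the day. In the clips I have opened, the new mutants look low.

Before scoring, I ask whether the arrangement could have hidden the behaviour. That happens when a recording chamber shelters the fish: a mutant that overreacts to exposure can then swim normally, and the wild types give no warning. Here, though, the tank stood uncovered in the centre of the room. There was no enclosure, and her question concerns the very setting in which the first allele showed its effect. The ordinary comparison between genotypes will answer it.

1. I will have the files renamed so that I score them without knowing the genotype.
2. I will divide the water column into equal thirds and count the fish in each at regular intervals across the ten minutes. I will check crowded frames by eye, since fish overlapping near the floor are easy to undercount.
3. I will average those counts into one set of three proportions per shoal. Fish follow one another and successive frames are related, so my sample size is eight per genotype.
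4. I will restore the labels, plot every shoal, and calculate the mutant mean minus the wild-type mean for the bottom third, with a 95% confidence interval. The middle and top thirds will go alongside it.
5. I will compare the direction and size of that difference with her estimate for the first allele.

If the interval lies clearly above zero and the effect is of similar size, I will tell her that the second allele reproduces the bottom-dwelling. If it spans both zero and a meaningful effect, I will call the result unresolved and use the variance to plan further shoals. Before she describes the behaviour as anxiety-like, she should have a swimming endurance result, because weak fish may also stay low.

My report will state where the tank stood and how it was lit. The videos in hand are enough for her question, so I can start scoring this afternoon.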